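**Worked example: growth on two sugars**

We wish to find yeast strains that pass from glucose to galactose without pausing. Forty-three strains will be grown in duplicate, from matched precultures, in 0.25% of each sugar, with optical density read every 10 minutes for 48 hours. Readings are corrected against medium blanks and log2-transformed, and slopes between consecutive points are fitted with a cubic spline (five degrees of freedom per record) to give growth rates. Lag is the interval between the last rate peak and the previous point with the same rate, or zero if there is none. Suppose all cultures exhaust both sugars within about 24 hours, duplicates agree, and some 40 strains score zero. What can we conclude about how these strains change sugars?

The timescales to compare are the length of a pause and the resolution of the fit. Your readings give about 288 slopes, enough to show a pause of an hour or a few hours. But five degrees of freedom across 48 hours allow only about one independent feature per ten hours, and half of each record is stationary phase.

A nonzero lag requires the fitted rate to show a glucose peak, a dip and a galactose peak, before falling to zero and staying there for a day. This spline will spend nearly all its flexibility on the overall decline and flat tail. Even a complete three-hour stop would probably merge into one broad hump or shoulder. The last peak is then the only peak, no earlier point has the same rate, and your rule returns zero. Duplicates will agree because both are smoothed alike, and exhausting both sugars within 24 hours leaves room for pauses of several hours.

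The 40 zeros therefore tell you almost nothing about switching, since this analysis would give them with or without pauses. The few nonzero scores could reflect very long lags or ripples fitted to the tail. Plot the log2 OD curves, trim each at the end of growth, and recalculate rates using a local window of roughly 30 to 60 minutes or a much more flexible spline, ignoring peaks at noise level. Check that simulated pauses of one, three and five hours are recovered before calling any strain pause-free. Your existing readings should suffice.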